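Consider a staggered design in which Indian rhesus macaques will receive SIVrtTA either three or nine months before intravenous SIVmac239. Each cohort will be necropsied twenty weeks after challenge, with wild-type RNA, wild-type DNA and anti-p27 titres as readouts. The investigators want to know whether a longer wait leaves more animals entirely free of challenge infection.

Begin with what produces each signal. PCR needs viral nucleic acid in the sample, and an antibody boost needs enough antigen. A quickly contained infection might supply neither, yet still prime T cells against Nef, which only the challenge virus makes. Node CD8+ responses to Nef do occur among animals negative by both tests, probably for this reason.

So expose viable mesenteric node cells to challenge-specific Nef 15-mers, overlapping by 11, at 5 µg/ml for 14 hours. For each combination of IFN-γ, TNF-α, IL-2 and IL-17, calculate:

Net response = % of CD8+ cells positive with peptide − % positive with medium.

Count values above 0.01%. The protein itself might also remain, so stain spleen with KK77, bearing in mind that such staining rests on anecdote.

Subtracting medium cannot remove cross-reactivity, which might vary with time since vaccination. It follows that each cohort needs its own time-matched unchallenged vaccinees, tested blind with naive and wild-type-infected controls.

Do not reclassify on an assay in which those vaccinees react similarly. Where only challenged animals react, report probable controlled or cleared infection.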